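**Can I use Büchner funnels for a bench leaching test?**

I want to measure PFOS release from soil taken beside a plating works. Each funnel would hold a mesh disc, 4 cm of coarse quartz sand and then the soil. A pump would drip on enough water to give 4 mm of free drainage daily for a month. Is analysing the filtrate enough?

**Best answer:** Analyse the sand too. Under contaminated topsoil in a steadily watered lysimeter, a thick, drained sand bed holds back PFOS for months before the main rise starts. Early samples can then make the soil's release look far too small.

That timing doesn't transfer directly to a 4 cm layer, but you will collect only about 120 mm, so even a few centimetres could matter. Check it this way:

1. Set up two funnels without soil, one with mesh and sand, the other with mesh alone.
2. Feed both the same PFOS solution, as dilute as your expected filtrate, at 4 mm a day. Let them drain freely, because a quick flooded run could hide the delay.
3. Plot concentration against cumulative drainage and compare the offset with 120 mm.

If the offset takes up much of your run, first try a few soil-filled funnels with reduced or no sand. Improvement isn't guaranteed, so look for PFOS-bearing fines in the filtrate and changed soil moisture. Wherever sand stays, extract it at the end and balance PFOS across soil, sand and filtrate.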